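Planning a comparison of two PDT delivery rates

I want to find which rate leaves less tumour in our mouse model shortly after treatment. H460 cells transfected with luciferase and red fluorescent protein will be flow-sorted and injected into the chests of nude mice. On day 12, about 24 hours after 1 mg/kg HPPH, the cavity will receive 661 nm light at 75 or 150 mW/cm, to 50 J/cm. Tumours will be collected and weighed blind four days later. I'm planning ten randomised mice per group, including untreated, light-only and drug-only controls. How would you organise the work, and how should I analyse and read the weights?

HPPH uses light and tissue oxygen to make singlet oxygen. Slower delivery allows more oxygen replenishment, so 75 mW/cm may leave less tumour at the same total dose.

Inject all mice from one sorted cell batch, confirm engraftment by bioluminescence, and randomise within bands of similar signal. The foreign reporters could affect growth or immune recognition, but every group shares them, nude mice lack effective T-cell responses, and only four days follow treatment, so they are unlikely to change the ranking.

Give HPPH on day 11 and illuminate on day 12 for 667 or 333 seconds, interleaving groups and matching fibre placement and anaesthesia. Run light-only controls at 150 mW/cm. On day 16, collect and weigh all thoracic tumour blind.

Analyse total weight per mouse by ANOVA, log-transformed if skewed, with 75 versus 150 as the planned comparison, and report its confidence interval. The rate giving clearly lower weights, also below the controls, is better at this time point. A wide interval spanning no difference leaves the ranking unresolved.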